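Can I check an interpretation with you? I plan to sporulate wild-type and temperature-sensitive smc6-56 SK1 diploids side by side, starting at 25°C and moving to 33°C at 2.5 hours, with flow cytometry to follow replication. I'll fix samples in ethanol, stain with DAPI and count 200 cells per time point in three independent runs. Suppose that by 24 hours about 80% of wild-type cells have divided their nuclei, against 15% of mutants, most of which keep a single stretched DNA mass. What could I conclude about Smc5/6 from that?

If the conclusion proved wrong despite good controls, the first suspect would be heat, since 33°C is near the upper limit for efficient meiosis. However, the wild type undergoes the same shift and reaches 80% division. Heat alone cannot explain a fall to 15%, and although it might aggravate the defect, the difference still depends on the smc6 allele.

A less visible error is that a single DAPI mass could represent a cell that never attempted division. That would have to describe most mutant cells to change the reading. Normal replication profiles would exclude failure to start meiosis, and prophase arrest generally leaves a compact nucleus, whereas stretching suggests a spindle pulling on chromosomes that cannot separate. Tubulin staining and Pds1 loss would confirm anaphase entry.

Provided replication is comparable, the result supports the conclusion that Smc5/6 function is needed after the shift for meiotic nuclear division, most likely to allow chromosomes to separate. It does not identify what holds them together. Unresolved recombination intermediates are the leading candidate, but the shift may overlap S phase, and flow cytometry cannot see small unreplicated regions. Restored division in a spo11 smc6-56 double mutant would tie the block to meiotic recombination.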